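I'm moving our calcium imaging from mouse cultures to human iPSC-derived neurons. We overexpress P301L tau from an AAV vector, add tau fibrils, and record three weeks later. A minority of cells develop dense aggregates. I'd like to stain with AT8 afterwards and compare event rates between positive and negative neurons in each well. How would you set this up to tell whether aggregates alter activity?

Find out what AT8 means in your cells first. Viral overexpression can make it bright without seeding. Extraction reveals inclusions, but in P301S transgenic neurons it can also hide widespread seed-induced staining. That evidence is narrow and labs' results vary, so run your own pilot.

Fix seeded and unseeded transduced wells in 4% paraformaldehyde, permeabilise only afterwards, and image AT8 and a neuronal marker identically.

If both are bright, as yours may be, classify recorded cells blind as inclusion-bearing or inclusion-negative using MC1, pFTAA or extraction. Don't create an early-pathology category.

If seeding clearly raises AT8, stay with unextracted staining and score diffuse or punctate cells as a third group, starting from the unseeded 95th to 99th percentiles. Confirm aggregates in extracted sister wells.

Record mutant-tau and wild-type neurons with and without fibrils, and compare classes within wells at several thresholds. Crucially, check negative neighbours against unseeded P301L-expressing cells. Impaired neighbours would mask an inclusion's effect, whether their deficit came from undetected pathology or from the network.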